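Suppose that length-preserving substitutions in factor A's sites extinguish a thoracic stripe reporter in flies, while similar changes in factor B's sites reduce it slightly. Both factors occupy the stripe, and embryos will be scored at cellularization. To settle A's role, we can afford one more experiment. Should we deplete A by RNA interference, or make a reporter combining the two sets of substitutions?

Altered spacing is no concern, because the substitutions preserve length. The weakness is that our evidence comes from removing parts singly, which can leave a neighbour free to do harm. For unknown reasons, virus-infected mice sometimes survive the loss of two T-cell subsets better than the loss of either.

Here B may be the harmful neighbour, repressing once A is gone. Depletion would erase the stripe under either explanation, and so appear to confirm an activator.

Choose the combined reporter. Sites essential for a stripe may be restraining a repressor that looks weakly activating when mutated alone, so both roles stay open until this test. Stain all four reporters together, normalized to a co-stained reference. A restored stripe indicates that A's sites counter repression through B's. Continued silence leaves A a plausible activator.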